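A plant biologist naturally assumes that cells given only solvent show life without an inducible gene. For an estradiol-responsive auxin synthesis gene, this can be false. Background expression makes enough hormone to stimulate tissue growth, so the control already enjoys the benefit being sought.

A physiologist may similarly assume that standard glutamate-receptor antagonists disconnect retinal output cells from rods and cones. Some cells nevertheless respond to light going on and off, probably through receptors that escape full inhibition. Each treatment leaves a remainder large enough to change the conclusion.

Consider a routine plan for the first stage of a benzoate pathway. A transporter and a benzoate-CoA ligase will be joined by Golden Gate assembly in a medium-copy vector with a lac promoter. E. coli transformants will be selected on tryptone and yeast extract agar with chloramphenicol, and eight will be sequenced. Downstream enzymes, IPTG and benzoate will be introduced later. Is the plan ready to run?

For one stage, the cells must carry a process that is presumed dormant and whose product they cannot clear. Under such conditions, even a minute rate has cumulative consequences. As in the solvent-treated plant cells, some protein is made. As in the treated retina, some input still arrives, here as benzoate derivatives in yeast extract. The probable outcome is that the limited supply of CoA is sequestered as a stable thioester. Screening would then understate how well the assembly worked, since correct plasmids would eliminate their own hosts.

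The plan needs revising. An uninduced transporter and ligase can be impossible to recover together, although a larger construct that consumes their product can be obtained. Add the downstream thiolase and dehydrogenase to the same Golden Gate reaction, provided that the host supplies their cosubstrates, or use biphenyl synthase. High activity should be unnecessary against so small a flux. Keep the consumer on this plasmid even if a later one duplicates it, and test the clones for both transport and thioester synthesis.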